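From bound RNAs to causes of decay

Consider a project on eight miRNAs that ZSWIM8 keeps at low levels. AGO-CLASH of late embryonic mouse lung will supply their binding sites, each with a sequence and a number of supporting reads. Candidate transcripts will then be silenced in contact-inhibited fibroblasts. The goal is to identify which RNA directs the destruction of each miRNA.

The customary approach tests the best-supported sites first, but among conserved, well-paired sites in this design, read support predicts triggers poorly. Real triggers can be plentiful or scarce.

Why this happens is unsettled. Counts may chiefly record ordinary binding, while degradation usually demands extensive 3′ pairing. Alternatively, counts could be informative, with real triggers failing validation through tissue differences, partial knockdown or redundancy. Neither account justifies discarding rare sites.

Begin with probe enrichment for the eight miRNAs. Keep conserved sites that pair with both the seed and the 3′ region, and select the three per miRNA that fibroblasts express and that have the most favorable 3′ energy. Screen with two CRISPR interference guides, each of which must increase the miRNA without increasing its passenger. Confirm by deleting the site in cells with and without ZSWIM8.

Energy has no demonstrated edge over other rankings, and laboratories have had mixed results with counts. Compare where known triggers land under each ordering, which reveals what recovers them but not why. Use whichever measures succeed, and retain well-paired sites with few reads.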